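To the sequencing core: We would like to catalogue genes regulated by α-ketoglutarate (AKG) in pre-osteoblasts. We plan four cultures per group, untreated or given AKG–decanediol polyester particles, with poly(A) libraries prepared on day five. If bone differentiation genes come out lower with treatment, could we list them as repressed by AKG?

Reply: Your groups differ by an entire degradable material. Expression responds to everything such a material sheds, and sequencing cannot tell which product moved which gene. These cells engulf the particles, receiving decanediol mole for mole with AKG, so your list could label a response to the carrier as metabolic regulation.

Even the sign could be wrong. Decanediol particles depress differentiation and intensify macrophage inflammation, with diol toxicity a probable contributor. Their 1,8-octanediol counterparts enhance differentiation and scarcely affect macrophage cytokines.

Please select the diol for tolerability before sending RNA. Polymerize equimolar AKG and octanediol for 36 hours at 120 °C under vacuum, add diol-only and size-matched PLGA groups, and confirm that the new particles raise alkaline phosphatase above every control.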